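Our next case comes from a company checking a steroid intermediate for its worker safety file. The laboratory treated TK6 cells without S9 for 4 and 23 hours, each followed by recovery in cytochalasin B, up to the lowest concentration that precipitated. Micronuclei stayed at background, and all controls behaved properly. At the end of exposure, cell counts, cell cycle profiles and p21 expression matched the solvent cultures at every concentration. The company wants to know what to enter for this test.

Some of you will see the word steroid and think of oestradiol. It slows the cell cycle, and a day's treatment can leave micronuclei unchanged even when the dose is cytotoxic and recovery is allowed. The suspected reason, still unproven, is that too few cells pass through mitosis before the compound is washed away. For substances behaving like that, we add a 48-hour exposure and then about 23 hours in cytochalasin B before accepting a negative.

Now look at what these cells were doing. They multiplied as fast as the controls, they accumulated in no phase, and they did not induce p21. They were dividing normally throughout treatment, so the 23-hour exposure gave them the intended chance to go through mitosis with the intermediate present. There is no delay here to compensate for.

Does the lack of toxicity spoil the test? No, because precipitation is an accepted limit for the top concentration. We therefore read the result as it stands. Enter it as negative without metabolic activation, tested to the limit of solubility.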